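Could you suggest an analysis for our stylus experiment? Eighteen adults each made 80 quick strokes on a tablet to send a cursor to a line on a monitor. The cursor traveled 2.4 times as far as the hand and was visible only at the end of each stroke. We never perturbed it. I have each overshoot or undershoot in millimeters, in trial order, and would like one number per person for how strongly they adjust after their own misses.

A regression on all 80 strokes would probably understate the adjustment. While people discover your gain, they make large errors in one direction. These dominate the slope, so it partly measures how wrong their first guess was.

Find each person's steady state first. Fit an intercept-only robust regression, with bisquare weights, to the last ten signed errors. Record the width of the 95% confidence interval, 2·t(0.975, n−1)·SE, where n counts the strokes and SE is the robust mean's standard error. Add one earlier stroke and refit, repeating back to the first. Keep the window with the narrowest interval, since stable strokes tend to tighten it and learning strokes widen it.

Within that window, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. Report −b1, its interval, and the strokes used.

You will get a window even for someone who never settled, so plot it and confirm that errors are flat and near zero. Compare the rate with shuffled errors from that window, because independent noise alone gives about one.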